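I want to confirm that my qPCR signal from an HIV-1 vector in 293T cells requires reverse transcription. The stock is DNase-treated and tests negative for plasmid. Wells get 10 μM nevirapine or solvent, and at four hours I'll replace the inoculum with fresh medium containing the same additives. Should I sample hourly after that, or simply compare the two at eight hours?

Plasmid contamination is the usual suspect in these assays, but you've excluded it.

A medium change after four hours of inhibitor does resemble a release experiment, where activity may fail to return on schedule. When nevirapine is withdrawn at that point, cDNA synthesis stays low for hours, for reasons not yet known, and hourly samples are needed to find out when it resumes.

That difficulty requires a withdrawal, however, and your replacement medium contains the same additives. The treated wells stay blocked throughout, while the solvent wells are never blocked, so nothing has to recover. Take the single eight-hour harvest. A signal much lower with nevirapine than with solvent would show the dependence you're asking about.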